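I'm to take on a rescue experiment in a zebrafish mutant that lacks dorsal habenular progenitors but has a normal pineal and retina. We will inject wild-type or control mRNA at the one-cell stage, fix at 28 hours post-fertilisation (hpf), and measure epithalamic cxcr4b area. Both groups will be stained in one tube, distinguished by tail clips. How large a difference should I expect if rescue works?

Uneven staining between groups would be the first objection, but sharing a tube takes care of it.

What bothers me more is that everything bearing one tag gets added to the target's total. If other things bear it too, they set a floor under the measurement, and a scarce target barely rises above it. I remember that ocean DNA surveys using the single gene phnJ can overestimate a rare pathway and flatten real contrasts, probably because fragments of other genes match it.

My floor would come from pineal projection neurons, which express cxcr4b and should be present in both groups. So I expect little or no difference, however good the rescue. The control mutants would already look normal, and I might write off an effective mRNA.

The paired patches at 28 hpf are mostly pineal. Even wild types have no more than a few habenular cells stained by then, on the left, so there is hardly any signal to restore. I'll move fixation to about 36 hpf and include wild-type siblings, essentially all of which should be positive. Using HuC/D and a nuclear stain in dorsal confocal sections, I'll exclude the pineal and measure each habenula on its own. A second batch will go to 48 hpf, where true rescue should also bring back habenular brn3a.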